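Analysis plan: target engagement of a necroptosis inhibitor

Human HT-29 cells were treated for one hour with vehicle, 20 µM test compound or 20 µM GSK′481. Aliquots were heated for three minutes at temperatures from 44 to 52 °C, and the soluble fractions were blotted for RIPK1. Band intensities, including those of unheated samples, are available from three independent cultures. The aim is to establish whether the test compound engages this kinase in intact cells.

We will analyze these data as a standard cellular thermal shift assay. That approach runs into trouble when the protein is endogenous RIPK3 and the reference is GSK′872, which binds the purified kinase yet leaves the cellular curve overlapping with vehicle. Binding then has to be decided with recombinant protein. Our blots measure human RIPK1, which GSK′481 does stabilize in cells, so the usual comparison applies.

Each band will be divided by the unheated band from the same treatment and culture. We will fit a sigmoid to soluble fraction against temperature and take its midpoint as the apparent melting temperature. Shifts will be calculated as treated minus vehicle within each culture and reported as a mean with a confidence interval.

The GSK′481 samples will be examined first, and any run in which they fail to shift will be repeated. Reproducible stabilization by the test compound will count as evidence of cellular RIPK1 engagement. An unchanged curve beside a responding reference will be reported as no detectable engagement under these conditions.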